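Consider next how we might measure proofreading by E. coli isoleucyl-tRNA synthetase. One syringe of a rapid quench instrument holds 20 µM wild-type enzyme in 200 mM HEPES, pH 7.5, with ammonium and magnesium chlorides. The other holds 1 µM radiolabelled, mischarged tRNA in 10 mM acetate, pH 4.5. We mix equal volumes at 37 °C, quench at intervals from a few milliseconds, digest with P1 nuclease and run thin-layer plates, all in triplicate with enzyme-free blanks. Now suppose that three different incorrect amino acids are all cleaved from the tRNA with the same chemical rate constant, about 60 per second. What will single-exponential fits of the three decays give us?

After mixing, we have 10 µM enzyme and 0.5 µM tRNA, and the concentrated HEPES overwhelms the dilute acetate, leaving us near pH 7.5. With a twentyfold excess of enzyme, we observe a single turnover, so product release does not enter the rate.

We should still ask whether we are timing binding instead of cleavage. For binding to be as slow as the chemistry, the association constant would have to be only about 6 × 10⁶ per molar per second. Synthetases generally bind tRNA rapidly, helped by electrostatic attraction, and a rough value of 10⁸ gives us 1,000 per second. Our enzyme concentration also lies well above the usual micromolar or tighter dissociation constants. We therefore expect the complex to form within a millisecond or so, with little effect on the decay. Spontaneous hydrolysis in the blanks takes minutes or longer and is negligible here.

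Our fits will give three essentially identical rate constants, each close to 60 per second, corresponding to a half-life of about 12 milliseconds.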